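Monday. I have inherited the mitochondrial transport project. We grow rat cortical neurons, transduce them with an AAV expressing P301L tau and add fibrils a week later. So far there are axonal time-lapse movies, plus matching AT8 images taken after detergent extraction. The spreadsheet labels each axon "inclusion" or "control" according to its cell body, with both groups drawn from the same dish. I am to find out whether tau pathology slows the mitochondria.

Can I trust that "control" column? In seeded P301S transgenic neurons, extraction can remove widespread diffuse and punctate AT8 signal. If a fraction f of my controls is equally impaired, I will see only (1 − f) of the true slowing. So I most need movies from unseeded tau-expressing dishes. I will include seeded and unseeded wild-type neurons too.

The evidence for that staining is slim, and findings vary between labs. Our virus might also raise AT8 everywhere. I will therefore fix seeded and unseeded dishes in 4% paraformaldehyde without detergent, permeabilise afterwards, and image AT8 and a neuronal marker at identical settings.

If both are equally bright, AT8 cannot define early pathology here. I will then call cells inclusion-bearing or inclusion-negative with MC1, blind to the movies.

If they separate, I will drop extraction, try cutoffs at the unseeded 95th to 99th percentiles, and score inclusion-bearing, early-pathology and apparently unaffected cells, inspecting each filmed axon.

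Either way, neighbours with slower transport than unseeded tau-expressing cells could reflect undetected pathology or network effects.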